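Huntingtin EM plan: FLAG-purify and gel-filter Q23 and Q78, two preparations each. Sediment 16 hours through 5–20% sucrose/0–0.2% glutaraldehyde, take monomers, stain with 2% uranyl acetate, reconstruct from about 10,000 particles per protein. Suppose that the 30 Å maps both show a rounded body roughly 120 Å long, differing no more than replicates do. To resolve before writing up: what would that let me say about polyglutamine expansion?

Gradient fixation exposes particles to gradually increasing glutaraldehyde as they sediment, linking nearby lysines while limiting cross-links between molecules. Negative stain then outlines the molecular envelope. At 30 Å, the maps report overall size and the arrangement of large domains, with mobile segments averaged away.

Could fixation have created the rounded shape in both proteins? Short cross-links mostly secure contacts that already occur. They can favour the closed states of a flexible protein, but erasing a large, stable difference would require substantial remodelling, which is unlikely under these mild conditions. The dimensions also give no hint of collapse: 350 kDa of solidly packed protein would form a sphere roughly 95 Å across, so 120 Å is reasonable for a folded HEAT-repeat protein with some internal space. Both variants receive identical treatment, and the comparison stands.

The result would mean that expansion from Q23 to Q78 causes no gross rearrangement of the monomer detectable above preparation-to-preparation variation. The extra 55 glutamines add about 7 kDa, or 2% of the mass, and are probably flexible, so I would not expect to see them directly. Local structure and dynamics lie beyond these maps, and selecting monomers leaves aggregation unaddressed.

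Wording for the write-up: "Cross-linked Q23 and Q78 huntingtin monomers have similar rounded envelopes, approximately 120 Å long, with no detectable effect of polyglutamine expansion on overall shape at 30 Å resolution."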